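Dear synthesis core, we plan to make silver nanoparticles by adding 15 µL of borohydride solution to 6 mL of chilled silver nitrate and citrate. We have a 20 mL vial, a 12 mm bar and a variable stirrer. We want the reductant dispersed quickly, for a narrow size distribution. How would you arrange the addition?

Whenever a fast process starts from one small drop, consider how that drop lands. Placed softly, it probably stays above the main currents, whereas a short fall may drive it into them. Your reductant could therefore react in a concentrated surface patch, giving a broad distribution that you might attribute to the chemistry.

In a few millilitres of briskly stirred aqueous ethanol, falling 3.5 cm speeds mixing five- to eightfold, as much as doubling the rpm or more. Slow stirring can erase that gain. We suspect something similar in your vial, but it needs measuring.

Fix the tip at 0, 1.75 and 3.5 cm above the liquid, pairing each with 200, 400 and 800 rpm. Film four indicator additions per pair at your working temperature. Then run the synthesis at the quickest few, and let size distribution and yield decide.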